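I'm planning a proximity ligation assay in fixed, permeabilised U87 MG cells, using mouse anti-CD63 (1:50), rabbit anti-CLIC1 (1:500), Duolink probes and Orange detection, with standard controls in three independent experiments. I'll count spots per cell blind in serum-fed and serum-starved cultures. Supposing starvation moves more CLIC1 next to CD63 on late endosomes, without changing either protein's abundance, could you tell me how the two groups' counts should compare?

Let's imagine that our single-antibody controls are clean, yet the counts fail to show the recruitment we know has happened. Where could we have lost it?

Working backwards, we first reach the counting. Each spot is an amplified DNA bundle approaching a micrometre across, and starvation tends to gather late endosomes near the nucleus. Neighbouring spots could merge, which negative controls would never reveal. To erase a real increase, though, merging would have to hide most of the added spots. That takes a crowded signal, and with endogenous proteins and only part of the CLIC1 near CD63, we are more likely to get some compression of the difference. We can see crowding in confocal stacks and shorten amplification equally in both groups if necessary.

One step earlier, we reach ligation. Many CD63 antibodies bind the luminal loop, while CLIC1 arrives from the cytosol, so our probes could sit on opposite sides of a membrane. For that to defeat us, the bilayer would have to remain a barrier to the connecting DNA. It is only about 5 nm thick, against a reach of roughly 40 nm, and ordinary Triton permeabilisation extracts much of its lipid. We might lose some efficiency, but similarly in both groups. Very gentle permeabilisation would make this more of a concern.

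Finally, could abundant cytosolic CLIC1 give us chance proximity? It will supply some baseline spots, but with abundance unchanged, that baseline should be broadly similar, and local enrichment adds to it.

So we should expect more spots per cell in the serum-starved cultures than in the serum-fed ones, with both above the negative controls. We should read that as increased CLIC1–CD63 proximity, without treating it as proof of direct binding or the fold change as an exact measure of how much protein moved.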